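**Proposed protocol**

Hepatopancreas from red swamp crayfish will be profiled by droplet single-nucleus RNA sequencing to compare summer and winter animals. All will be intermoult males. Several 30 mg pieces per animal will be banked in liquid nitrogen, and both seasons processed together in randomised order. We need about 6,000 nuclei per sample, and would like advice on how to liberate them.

**Reviewer's comments**

Batch effects are the usual objection to seasonal work, but joint, randomised processing deals with the preparation batch.

My concern is choosing an extraction strength for delicate material that storage will already have partly broken. Yield rises with treatment only until injury to the product overtakes the gain. DNA nanoparticles show the pattern: a little sulfur modification guards them against serum enzymes, but a lot makes them misfold and perish, possibly by loosening base pairing.

Detergent is the ingredient you could overdo. A standard lysis might destroy nuclei, and the low count would tempt you to add more.

In frozen shrimp hepatopancreas, thawing in salt-Tris already releases nuclei, and Tween-20 can spoil them, probably because they are exposed, so it is omitted. That evidence is qualitative, and for crayfish it is only grounds for suspicion. Settle it on spare pieces.

1. Thaw matched pieces in 1 mL of cold salt-Tris buffer, one without detergent and one with 0.03% Tween-20.
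2. Mince each for one minute and pipette for another.
3. Filter through 40 µm, then 20 µm.
4. Stain and count free, smooth nuclei per milligram.
5. If the detergent-free piece does as well or better, leave Tween out of the study.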